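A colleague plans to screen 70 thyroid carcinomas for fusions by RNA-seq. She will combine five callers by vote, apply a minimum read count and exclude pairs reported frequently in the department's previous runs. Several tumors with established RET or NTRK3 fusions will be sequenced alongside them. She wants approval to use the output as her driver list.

Winning the vote won't save a true fusion that looks frequent in previous runs. Such deletion is known from one pair in a synthetic control, and its extent in thyroid tumors needs checking.

She should spare recognized pathogenic pairs from both filters whenever two or more callers report them. Drivers outside that list can still vanish. She should therefore analyze her established positives before filtering, after filtering, and with listed pairs spared, then identify the filter behind each loss. Approve the plan with these additions.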